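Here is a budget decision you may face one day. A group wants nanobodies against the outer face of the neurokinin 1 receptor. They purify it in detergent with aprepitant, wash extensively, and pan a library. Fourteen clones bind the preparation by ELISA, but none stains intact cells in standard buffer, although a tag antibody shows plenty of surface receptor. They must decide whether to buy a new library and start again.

They may already own what they want. Nanobodies selected on supposedly empty receptor can need a particular ligand to bind cells, often the one washed away, so blank stains cannot justify starting over.

They should retest all fourteen with vehicle, aprepitant itself, an agonist, and two dissimilar antagonists. Each ligand must stay saturating, typically at 5 µM, from preincubation through acquisition, with matching receptor-negative controls. Specific staining in any condition reveals an extracellular binder. Evidence on how often this happens is thin, but a plate or two will tell them before they spend.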